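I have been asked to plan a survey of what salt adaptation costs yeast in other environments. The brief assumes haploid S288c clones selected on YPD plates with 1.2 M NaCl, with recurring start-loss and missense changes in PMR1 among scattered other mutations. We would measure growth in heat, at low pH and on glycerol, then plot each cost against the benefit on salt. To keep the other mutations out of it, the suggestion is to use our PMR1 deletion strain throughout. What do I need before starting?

A cost only counts as a trade-off if I measure it in a genotype that has the benefit, and the deletion fails that requirement. In this background it is more sensitive than wild type on these plates, whereas evolved PMR1 alleles, even a start loss, give resistance. I would be cataloguing the defects of a strain that lacks the adaptation.

If the evolved alleles leave some protein or regulatory sequence working, the deletion could exaggerate their costs. If instead the deletion interferes with an adjacent gene, I could be charging that gene's problems to PMR1. I need the same strains in both cases.

So I will introduce the exact start loss and a couple of the missense changes, one per strain, at the native locus of the ancestor. Any marker I use goes into the same position in the wild-type control.

Next I will spot tenfold dilutions of the ancestor, the rebuilt strains, their evolved counterparts and the deletion together on YPD and on YPD with 1.2 M NaCl. An allele is sufficient when its rebuilt strain grows like its evolved counterpart. I cannot qualify strains using lithium or an ENA1 reporter, since the deletion shares both the lithium resistance and the raised expression.

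Should a rebuilt strain fall short, I can look for what is missing by crossing the evolved clone to an unevolved partner and dissecting tetrads. Mostly 2:2 segregation would indicate one locus. I would sequence a resistant pool and a sensitive pool, each with equal cell amounts from at least 18 spore clones. A lone causal variant, plus anything tightly linked, should make up nearly all reads in the first and almost none in the second, with unlinked passengers near half in both.

The heat, pH and glycerol survey will use the reconstructions that reproduce the salt benefit. I will include the deletion only for comparison.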